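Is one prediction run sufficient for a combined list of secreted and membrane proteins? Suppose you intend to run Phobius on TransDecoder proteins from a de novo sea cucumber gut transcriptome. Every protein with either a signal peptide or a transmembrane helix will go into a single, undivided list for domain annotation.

These calls arise from two successive predictions: TransDecoder chooses a start, and Phobius interprets the sequence that follows. Sometimes an expected signal peptide is reported as an N-terminal helix. When only signal peptides qualify, such proteins are lost, and it is worth trimming them to the methionine nearest the helix and rerunning Phobius.

Your list accepts both calls, so a protein that switched from helix to signal peptide would be on it either way. Run Phobius once and send everything with either feature on to annotation.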